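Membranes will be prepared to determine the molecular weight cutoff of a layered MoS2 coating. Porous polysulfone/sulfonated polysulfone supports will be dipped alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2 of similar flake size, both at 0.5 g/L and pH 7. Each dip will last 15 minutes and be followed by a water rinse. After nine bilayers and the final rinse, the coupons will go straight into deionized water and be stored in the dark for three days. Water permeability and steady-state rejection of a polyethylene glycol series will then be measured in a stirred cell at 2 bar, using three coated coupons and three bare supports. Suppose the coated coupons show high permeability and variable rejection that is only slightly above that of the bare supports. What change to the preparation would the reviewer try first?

High permeability with weak, variable rejection suggests that water is bypassing the narrow channels between sheets. An intact coating with slightly wider channels should still give a reproducible rise in rejection with polyethylene glycol size. Steady-state measurement makes transient adsorption an unlikely source of scatter, and stirring at only 2 bar should limit concentration polarization, although it will not eliminate it.

The assembly chemistry is reasonable. At pH 7 the sulfonated support and exfoliated MoS2 are negative, while PDDA carries a permanent positive charge, so alternate layers should adsorb. Fifteen-minute dips at 0.5 g/L supply ample material, similar flake sizes favour even overlap, and nine bilayers give repeated chances to cover the pores. MoS2 can oxidize in aerated water, particularly in its metallic form, but three days in the dark is unlikely to remove most of a coating.

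At no stage, however, is the film consolidated. Flakes adsorbed from water land wrinkled and tilted, held at scattered charged contacts with water trapped between them. Filtration presses such sheets together, and drying draws them together by capillary force, allowing close contacts that can persist after rewetting. These coupons experience neither before storage. They could carry the intended amount of material and look uniformly coated while remaining a loose stack with connected gaps. Because flow rises steeply with gap width, a few such paths would carry most of the water and polymer, and their number would differ among coupons. The apparent cutoff would then describe the gaps and the support. Additional bilayers might only thicken the same open structure.

Drying has its own risks, since MoS2 can restack too tightly and the support pores can shrink, though the intervening PDDA-bearing sheets should limit restacking. The first change to try is gentle air drying after the final rinse, before immersion in water, with bare supports dried identically so that pore shrinkage is not credited to the coating. Confidence is moderate, as incomplete coverage remains possible. Lower but measurable permeability, with higher and more consistent rejection, would support keeping the step.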